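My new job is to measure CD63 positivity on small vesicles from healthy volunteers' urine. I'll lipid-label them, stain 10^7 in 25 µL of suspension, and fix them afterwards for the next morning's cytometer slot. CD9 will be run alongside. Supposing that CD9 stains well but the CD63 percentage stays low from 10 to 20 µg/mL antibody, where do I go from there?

Fixative spoiling the epitope is the obvious suspect, but my antibody binds before any fixative is added. What remains is that every attempt would share one small volume and one sample load. A readout that ignores extra reagent looks saturated, yet may be held down by a condition nobody varied. Success with a second target can't exclude this.

I know that in melanoma vesicles, cutting the stain from 100 to 25 µL at this input can lower CD63 positivity about fourfold, without touching CD9 or CD81, and that doubling the antibody may not bring it back. With no established cause, I can only suspect the same in urine. If it holds, I'd be writing off usable samples as poor in CD63.

My next experiment will therefore change the volume and the vesicle number. From one pool, at 10 µg/mL, I'll stain 10^7 and 2.5 × 10^6 vesicles, each in 25 and 100 µL, with matching isotypes. If my suspicion is right, the larger volume or lower input should give a higher percentage. I'll retitrate antibody in the best condition, check CD9 the same way, and settle only when none of the three adjustments adds positives.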